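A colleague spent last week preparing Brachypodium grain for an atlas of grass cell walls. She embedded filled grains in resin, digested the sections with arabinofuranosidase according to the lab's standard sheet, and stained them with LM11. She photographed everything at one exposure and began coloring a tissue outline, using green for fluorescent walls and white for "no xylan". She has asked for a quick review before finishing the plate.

Finished now, the plate could show xylan-containing walls in white. The enzyme clears only arabinose. In differentiated oat endosperm, it leaves three to four layers next to the aleurone virtually unstained, whereas NaOH brings them out strongly, most likely through deacetylation. Only qualitative oat imaging supports this, so Brachypodium needs its own comparison.

She should soak fresh neighboring sections in 2 M urea for 30 minutes, wash them well in PBS, and divide them among NaOH, enzyme and buffer. For NaOH, she can begin with 0.1 M for 30–60 minutes at room temperature, settling on the mildest exposure that maximizes staining and keeps sections sound and attached. After washing to neutrality come 30 minutes in 1% BSA/PBS, LM11 for at least an hour at room temperature plus overnight at 4 °C, and her usual detection.

The coloring should follow the alkali slides, once she has compared each tissue at matched settings and shown that xylanase and competing wheat arabinoxylan each eliminate staining. White should then mean "not detected after alkali".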